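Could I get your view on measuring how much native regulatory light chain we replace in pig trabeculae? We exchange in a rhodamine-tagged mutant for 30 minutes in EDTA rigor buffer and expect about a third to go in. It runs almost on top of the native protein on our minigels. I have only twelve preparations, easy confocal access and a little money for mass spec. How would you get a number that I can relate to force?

I would measure force in each trabecula, then run that same piece on a gel that separates by charge. Urea-glycerol PAGE or isoelectric focusing may resolve what your minigels cannot.

1. Work out the separation on spare tissue, running native protein, tagged mutant and a mixture. Image rhodamine before total protein staining, and include a phosphatase-treated sample, since phosphorylation also shifts RLC.
2. Measure maximal force before and after exchange at the same sarcomere length. Use about nine preparations for mutant and three for controls, ideally tagged wild type. Restore troponin C, which EDTA can extract.
3. Wash thoroughly and check by confocal that label reaches the core and sits in A-bands. Brightness alone won't give a reliable percentage.
4. Cut off the clipped ends and calculate mutant over total RLC. Compare total RLC to essential light chain against untreated tissue to catch empty sites or excess binding.
5. Plot each preparation's force ratio against its replacement.

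If the bands won't separate, use your minigels with known amounts of tagged protein as standards. Fluorescence gives mutant, corrected for labeling efficiency, and protein stain gives total RLC.

Spend the mass spec money validating two or three samples, ideally with isotope-labeled standards for a peptide that distinguishes mutant from native.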